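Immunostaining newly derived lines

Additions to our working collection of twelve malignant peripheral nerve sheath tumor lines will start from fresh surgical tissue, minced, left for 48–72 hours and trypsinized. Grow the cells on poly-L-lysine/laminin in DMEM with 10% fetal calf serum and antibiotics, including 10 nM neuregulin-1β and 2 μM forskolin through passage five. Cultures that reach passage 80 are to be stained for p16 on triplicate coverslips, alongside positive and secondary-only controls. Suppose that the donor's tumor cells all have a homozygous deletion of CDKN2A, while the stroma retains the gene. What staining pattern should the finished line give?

Your starting culture will contain both deleted tumor cells and stroma able to make p16, so the first question is whether that stroma can last. Even at 1:2 splits, 80 passages require roughly 80 doublings, whereas adult fibroblasts usually manage roughly 20–50 and normal human Schwann cells fewer. Neuregulin and forskolin support Schwann cells only through passage five. Senescent stroma can stain strongly early on, but 30 further splits would dilute it about a billionfold.

Another possibility is takeover by one of your twelve established lines. A contaminant starting at one cell in 10,000 and dividing twice as fast would catch up in roughly 13 passages. That requires an actual transfer between cultures, though, and nothing here suggests one. To change the staining, the intruder would also have to express p16, which many lines of this tumor type have lost. A negative stain therefore cannot establish identity, which is a job for routine STR matching to the donor.

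Expect the finished line to be uniformly p16-negative on all three coverslips, with no specific nuclear or cytoplasmic signal and no surviving positive stromal population. It should resemble the secondary-only control, while the separate positive control confirms that the stain worked.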